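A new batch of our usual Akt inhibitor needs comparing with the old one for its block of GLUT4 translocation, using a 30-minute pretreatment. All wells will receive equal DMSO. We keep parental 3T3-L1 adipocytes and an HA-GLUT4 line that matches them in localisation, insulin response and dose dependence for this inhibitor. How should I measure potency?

Solvent effects would be most people's concern, but equal DMSO removes that difference between wells.

Using the tagged line means letting a stand-in answer for the native protein, which can mislead when the treatment differs from those it was validated with. Normal-looking GLUT4 reporters can, for unknown reasons, largely miss knockdown effects. For gene depletion I would need a knockdown panel in both lines, a second endogenous cargo and parental retests of negatives.

Here, though, nothing is depleted. The treatment is the very inhibitor for which the lines already agree, so I'll use the reporter as it is. I'll run eight concentrations of each batch in triplicate on one plate, pretreat for 30 minutes, and add insulin for 20 minutes in bicarbonate-buffered medium. Then I'll stain surface HA, scale to basal and insulin-only wells, and compare the fitted half-maximal concentrations.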